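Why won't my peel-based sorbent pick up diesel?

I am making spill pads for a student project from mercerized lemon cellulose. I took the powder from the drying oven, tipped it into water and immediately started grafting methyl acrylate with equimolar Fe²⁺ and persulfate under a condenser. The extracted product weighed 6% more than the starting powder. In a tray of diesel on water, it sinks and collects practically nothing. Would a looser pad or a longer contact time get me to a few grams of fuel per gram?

Remake the material, because pad design cannot supply the missing polymer. Useful diesel uptake probably needs a grafted mass gain above roughly half, and preferably near 90%. Your powder likely reacted with its pores still closed from drying. Give each 0.5 g a 24-hour stir in 100 mL of room-temperature water, then graft in that liquid as before. Keep the iron ratio and condenser; nitrogen should be unnecessary. Support for this is limited, so check extracted mass gain and diesel uptake against unsoaked portions, in replicate, before making pads.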